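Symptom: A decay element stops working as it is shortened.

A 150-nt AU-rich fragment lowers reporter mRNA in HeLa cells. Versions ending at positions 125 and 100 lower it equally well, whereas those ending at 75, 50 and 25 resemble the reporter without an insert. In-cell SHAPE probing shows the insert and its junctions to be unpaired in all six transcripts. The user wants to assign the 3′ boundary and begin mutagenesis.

Likely cause: The shorter constructs have lost sequence needed for decay.

A run of inactive truncations can mislead when trimming leaves part of a dispensable structure, which may pair with the functional core and disable it. In that situation, you must cut past the whole structure to see whether activity returns. Here, probing shows that the insert is unpaired in every transcript, including the inactive ones. There is no partly removed domain and no mispaired core, so read the series in the usual way.

Action:

1. Calculate retained activity as (construct − no insert)/(full length − no insert). Both differences are negative for a working decay element, so full activity still equals 1. Choose a cutoff from the variation among control replicates.

2. Place the 3′ boundary between positions 75 and 100, and carry forward the construct ending at 100. You do not need extra constructs to search for recovery. Add endpoints inside that interval only if you want finer resolution.

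3. Trim from the 5′ end in steps of 20–25 nt, and identify the shortest version that reliably lowers the RNA.

4. Combine the two trims and measure again. AU-rich motifs can substitute for each other, so ends that are dispensable separately may not be dispensable together.

5. Confirm that the short fragment uses the same decay pathway. Depleting the factor responsible for the full fragment's effect should relieve repression by both.

6. Mutate candidate motifs within the core. Compare each internal deletion with a scrambled replacement of equal length and with a version whose length is restored at either end. Rescue suggests a need for length or spacing.

7. Before using the core elsewhere in a transcript, test it there beside the full fragment, and keep flanking sequence if it is needed.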